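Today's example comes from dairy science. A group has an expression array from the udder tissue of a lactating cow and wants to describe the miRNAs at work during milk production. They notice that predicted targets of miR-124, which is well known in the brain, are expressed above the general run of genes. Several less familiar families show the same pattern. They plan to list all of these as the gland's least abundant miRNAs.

The brain example makes the list look convincing. But ask what you would find among families whose targets have not shifted at all. Many of those are probably scarce too, and once a miRNA is too scarce to repress, having less of it changes little. Expect similar abundance in the raised and unshifted groups. Why are some sets high, then? They tend to have long, GC-poor 3′UTRs, so gene properties may contribute, although the cause is unsettled.

The useful evidence lies at the low end. Take conserved seed families with more than 50 expressed targets, and compare each with all expressed predicted targets. Run one-sided Wilcoxon and Welch tests for lowered log expression, and divide the number of targets below the background median by the number above. Shortlist families supported by two methods, using p < 0.1 and a similar number of top ratios. Those are your candidates for abundant miRNAs.

To check this in cattle, measure miRNAs by RT-PCR and compare the lowered and raised groups separately with the unshifted group.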